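In spin-echo MRI of liver iron, the liver/muscle signal ratio fits biopsy iron less well than liver signal alone at repetition times (TR) of 300–1000 ms and iron up to 34 mg/g dry tissue. This holds in iron-loaded, anesthetized minipigs on at least one 1.5 T scanner with a body coil, at an echo time (TE) of 12 ms. Dividing by muscle is the usual way to cancel arbitrary signal scaling, but here it costs precision: R² falls by a few hundredths at TR 400–1000 ms and by roughly 0.2 at 300 ms. Rank correlation across the full iron range hides the loss.

The penalty disappears between 34 and 115 mg/g, and at TR 1200 ms the ratio fits slightly better in both ranges. The cause is unproven: muscle signal could add random noise, or it could shift systematically with growth or position in the coil.

1. If you can choose the timing and need a wide range, use TE 12 ms, TR 1200 ms and the ratio. This reaches about 115 mg/g, mainly thanks to the short TE. Individual estimates can still differ from biopsy by roughly 30%.
2. On a similar single-scanner setup at TE 12 ms, TR 300–1000 ms and iron up to 34 mg/g, regress ln(biopsy iron) on mean liver signal by default. Its arbitrary units tie the calibration to that scanner, coil and gain.
3. For a workable measurement, place 10 × 10 mm regions in homogeneous liver and paraspinal muscle on one slice, avoiding vessels and artifacts.
4. Check your choice on existing scans from several sessions with independent iron values. Fit ln(iron) to each measure at your TR and iron range, and compare prediction errors, leaving out one whole subject at a time. If liver signal alone predicts better and scaling is steady, use it and monitor drift with a phantom. If the ratio does as well or better, or both tissues shift together between sessions, keep the ratio.

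In patients, on other scanners or with gradient-echo sequences, neither measure's advantage can be assumed, so run the check before committing. For short-TR, lower-iron work on one stable setup like this one, start with liver signal alone.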